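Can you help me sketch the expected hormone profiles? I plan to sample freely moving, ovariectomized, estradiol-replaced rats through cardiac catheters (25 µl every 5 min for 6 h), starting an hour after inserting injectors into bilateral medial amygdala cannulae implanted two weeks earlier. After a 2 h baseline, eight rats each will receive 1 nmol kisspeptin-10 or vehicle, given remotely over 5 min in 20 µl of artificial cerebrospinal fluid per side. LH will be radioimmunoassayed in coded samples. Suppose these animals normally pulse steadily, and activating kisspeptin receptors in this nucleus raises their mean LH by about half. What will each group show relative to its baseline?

The infusion volume stands out: 20 µl per side is enormous for brain tissue. Local injections in rats are usually about 0.2 to 0.5 µl, and the medial amygdala occupies only a few cubic millimetres at most. You would be delivering many times its volume in five minutes. The fluid will distend and damage the tissue, track up the cannulae, and escape into neighbouring structures and the cerebrospinal fluid. Both groups get this insult, but the vehicle control cannot correct for the peptide reaching other sites.

Both groups should pulse steadily during the 2 h baseline. Afterwards, you cannot count on a flat vehicle profile and a clean 50% rise with kisspeptin.

In vehicle rats, the sudden pressure and injury are likely to disturb pulsing, most probably by delaying pulses and lowering mean LH, since acute stress suppresses the pulse generator in estradiol-replaced animals. The depth and duration will vary between rats.

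In kisspeptin rats, LH will probably rise, possibly by much more than half. A nanomole is an effective dose in the cerebrospinal fluid, and the medial amygdala lies close to the brain's ventral surface and the hypothalamus. Escaped peptide can stimulate GnRH neurons or their terminals directly, producing a prompt elevation that fades over roughly an hour or two, superimposed on the injury response. Its size cannot be predicted well, and even a 50% rise could not be attributed to the amygdala.

Check whether 20 µl is a transcription error. If it is not, deliver the dose in about 0.3 to 0.5 µl per side over the same five minutes, confirming solubility at roughly 2 to 3 mM or lowering the dose. Verify placement and spread histologically, and include off-target injections. With that change, you can reasonably expect vehicle rats to stay near baseline and kisspeptin rats to rise by about half.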